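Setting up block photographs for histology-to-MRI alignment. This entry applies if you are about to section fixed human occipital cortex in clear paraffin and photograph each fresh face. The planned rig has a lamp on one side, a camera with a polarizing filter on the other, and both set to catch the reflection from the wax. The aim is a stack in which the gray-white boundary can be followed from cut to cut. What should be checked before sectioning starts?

Check the lamp angle first. Exactly at Brewster's angle, neocortex gives a low-contrast image with conspicuous vertical stripes, so perfecting the alignment will not help.

To set up, put camera and lamp 57° from the face's normal, on opposite sides, and turn the filter to pass s-polarized light. Without touching camera or filter, move the lamp up a few degrees and redirect it onto the block. Stop once the boundary is distinct.

If gray and white matter exchange brightness, that is the normal result of the offset. Assign them anatomically and revise any intensity thresholds.

If tissue appears beyond its cut edge where it slopes under the wax, the lamp is too high. Lower it, even if stripes return.

If stripes persist despite good contrast, leave the lamp alone. One option is to process copies with column normalization and with Fourier masking, adding median filtering to each, and use whichever looks cleaner.

Begin the series when the boundary is clear and buried tissue is invisible, and keep that lighting to the last section.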